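Subtracting one absorption spectrum from another is meant to reveal which pigments a mutation changes in a photosynthetic complex. Yet purified complexes carry unequal amounts of loose carotenoid, which mimics a built-in difference until another gentle purification removes it. Whatever accompanies a structure through purification can be mistaken for part of it.

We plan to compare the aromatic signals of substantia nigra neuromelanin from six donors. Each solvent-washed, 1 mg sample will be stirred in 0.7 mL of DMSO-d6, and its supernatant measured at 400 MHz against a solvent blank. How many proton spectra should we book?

Here too, being recovered together is the only evidence of belonging, and the instrument adds passengers to constituents.

| Photosynthetic complex | Neuromelanin |
|---|---|
| Purified band | Washed pellet |
| Loose carotenoid | Loosely held compounds |
| False pigment change | False aromatic assignment |
| Further purification | Fresh extraction |

Only about 5% of neuromelanin dissolves, so traces look prominent, and the blank contains none of them. Six single spectra would overstate the aromatic signal and might rank donors by contamination.

Book three or four spectra per donor, or 18 to 24, plus diffusion measurements. Stir very slowly for 48 hours without sonication, centrifuge, and re-extract the same pellet two or three times. Record each extract identically, with water suppression and about 8,000 scans. The aromatic peak at 7.2 ppm washes out and must not be assigned to melanin. Melanin's own aromatic part is effectively invisible here, so make this booking only if a comparison of lipids will serve instead, using peaks that persist and diffuse no faster than the pigment's lipid signal at 5.1 ppm.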